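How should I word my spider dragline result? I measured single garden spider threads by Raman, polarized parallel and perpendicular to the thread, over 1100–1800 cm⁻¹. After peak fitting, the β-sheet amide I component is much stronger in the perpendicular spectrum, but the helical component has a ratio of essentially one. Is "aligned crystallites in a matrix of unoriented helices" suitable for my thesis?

Measure the helical bands near 1266, 1241 and 1416 cm⁻¹ before writing "unoriented." Silk can hold aligned α- and 3₁-helices whose opposing amide I responses average out, producing exactly your ratio. Fit your spectra together with matching peak positions, widths and shapes, then take (I∥ − I⊥)/(I∥ + I⊥) for each band. If 1266 and 1416 clearly depart from zero, your helices are oriented and probably mixed. Don't lean on 1241 alone, since your crystallites polarize it too. Keep your interpretation only if all three are also isotropic within small errors.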